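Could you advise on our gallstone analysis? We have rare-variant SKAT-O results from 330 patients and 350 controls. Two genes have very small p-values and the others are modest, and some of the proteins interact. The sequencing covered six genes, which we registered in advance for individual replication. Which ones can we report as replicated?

Rare-variant tests in a few hundred people often leave causal genes short of significance, although many still rank near the top. That matters when you are searching a whole exome for a connected group. There, you would let HotNet2 filter a shortlist of genes with a false discovery rate below 0.5, or the top 20 if fewer qualified, because a strict cutoff would throw away useful candidates.

You, however, sequenced six prespecified genes and need a verdict on each. There is no ranking of thousands from which to draw a shortlist, so ordinary single-gene testing is right.

Use the correction you registered. If you specified none, apply Bonferroni and compare each p-value with 0.05/6, or about 0.0083. For genes that pass, check that the direction of effect agrees with the original finding, using carrier counts or a burden estimate, since SKAT-O does not supply a direction. Report all six with effect estimates and confidence intervals. Describe those that miss the threshold as unconfirmed in this sample, even if their proteins bind a replicated partner.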